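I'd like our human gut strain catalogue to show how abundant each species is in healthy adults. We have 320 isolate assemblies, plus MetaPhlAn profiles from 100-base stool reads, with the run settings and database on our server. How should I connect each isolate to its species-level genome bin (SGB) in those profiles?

Best answer: You're looking things up in a table whose row names were chosen by a particular tool. If you work out those names by some other rule, even a sound one, you can land on rows where the tool never put your organisms.

The tempting rule here is nearest reference by average nucleotide identity (ANI). MetaPhlAn goes by marker genes, and sometimes calls a whole bin's isolates something else, even with the matching database. Their catalogue pages would show false absences or another bin's abundance.

So get provisional FastANI labels (above 94% identity and 30% aligned fraction), then simulate 100-base reads at tenfold coverage from each of the 320 genomes. Profile them with your original version, database and settings. Switch to MetaPhlAn's label wherever a bin consistently disagrees, decide mixed bins isolate by isolate, and use its label for genomes that missed the ANI cutoff too. Join on the identifier exactly as printed, including any group suffix.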